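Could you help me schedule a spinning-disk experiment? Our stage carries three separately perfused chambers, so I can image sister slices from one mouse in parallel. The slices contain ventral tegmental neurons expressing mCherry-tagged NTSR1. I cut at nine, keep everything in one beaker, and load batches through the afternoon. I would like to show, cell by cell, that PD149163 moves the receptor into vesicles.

The most important change is to your beaker. Add the reversible antagonist SR48692 at 1 μM, recover the slices for 30 minutes at 33 °C, and leave them in it at room temperature until their batch is due. Sectioning probably frees the tissue's own neurotensin. In a plain bath, receptors can therefore enter vesicles before you load anything, which raises starting counts and leaves fewer on the surface to respond.

Load each batch into carbogenated ACSF at 31–34 °C, with two chambers drug-free and the third still containing antagonist. Collect baseline stacks, then give one drug-free chamber 10 μM PD149163. That concentration drives internalization despite antagonist brought along in the tissue, although onset times and weaker doses could be distorted.

Revisit each position every 15 minutes for an hour, comparing it with its own baseline. The stimulated slice should pull away from the others by 15–30 minutes. Between batches, replace parts that touched agonist, and rinse those that touched antagonist with 70% ethanol and then water.

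The gain from pretreatment is unmeasured, so stimulate some slices from a plain beaker too.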